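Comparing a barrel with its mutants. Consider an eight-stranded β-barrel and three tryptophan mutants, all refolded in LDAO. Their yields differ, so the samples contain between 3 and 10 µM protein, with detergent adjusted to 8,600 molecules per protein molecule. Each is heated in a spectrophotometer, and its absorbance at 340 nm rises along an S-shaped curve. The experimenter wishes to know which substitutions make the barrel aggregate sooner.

A common ratio is an insufficient control. These samples contain 0.6% to 2% LDAO, and across that range the midpoint can climb as protein and detergent rise together. Protection by detergent appears to exceed the harm from added protein, and it need not level off once micelles greatly outnumber barrels.

Characterize the parent protein in two ways. Vary protein about fivefold with detergent fixed, then vary both about eightfold with the ratio fixed. Expect the midpoint to drop with concentration in the former and rise in the latter. Neither series substitutes for the other. This expectation has a slender basis and may fail for helical proteins, bilayers or denaturing detergents.

Confirm folding by circular dichroism and check for oligomers. Scan at several rates from 0.5 to 5°C/min, subtract detergent blanks, and fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], where Tm is the apparent midpoint and w the width. Select conditions giving well-folded protein, finished transitions and linear trends, trying 5 µM, 1% LDAO and 1°C/min first. Use exactly the same three settings for every mutant.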